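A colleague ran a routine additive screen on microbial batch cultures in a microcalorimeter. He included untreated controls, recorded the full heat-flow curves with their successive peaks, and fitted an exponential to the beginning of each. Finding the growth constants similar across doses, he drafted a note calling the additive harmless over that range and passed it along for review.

The draft supports only the claim that initial growth is unaffected. Subsequent phases can be far more sensitive. The initial constant also blends maximal rate with nutrient saturation, so opposing changes can vanish from it.

The existing recordings are enough for a reanalysis. He should display heat flow P versus cumulative heat H and delimit phases using peaks and shoulders. Each needs its own fit of P = r0·H·(H0 − H)/(H0 − H + Hf), without restarting H. The parameters are the saturated rate r0, the heat at exhaustion H0, and the half-saturation constant Hf. He should omit transitions, stress tails and phases peaking before H0/2, and aim for residual standard deviations under about 1.5% of peak power.

The decisive figure plots y = x·r0,dose/r0,control against x = Hf,control/(Hf,control + Hf,dose) for every phase. Unaffected cultures stay near (0.5, 0.5). A vertical fall shows lost maximal rate, a drift toward the origin shows lost apparent affinity, and a sideways drift shows compensation.

Evidence for this approach is still limited, so he should confirm that any displacement survives replication and changes in fitting range.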